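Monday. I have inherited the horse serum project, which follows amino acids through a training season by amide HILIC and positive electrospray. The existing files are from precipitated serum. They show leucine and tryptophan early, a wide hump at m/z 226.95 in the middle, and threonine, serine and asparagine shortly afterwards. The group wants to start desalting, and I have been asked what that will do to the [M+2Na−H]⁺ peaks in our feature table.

What catches my eye is that three polar amino acids sit just behind that hump. It is the sodium formate cluster, so they are probably ionizing poorly in the tail of the sodium band.

My instinct was to promise smaller adducts everywhere. But area goes roughly as recovery × ionization efficiency × adduct fraction. Even with over 90% of the sodium gone, enough can remain to make adducts while efficiency recovers. I will predict higher areas for threonine, serine and asparagine, and lower ones only for leucine and tryptophan. Something intermediate, like valine, might not move. The mechanism is unproven and I am borrowing expectations from plasma, so I need my own measurements.

I will crash 100 µL of serum with 300 µL of cold acetonitrile and put the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger, collecting what passes through. Next come 500 µL of methanol and 500 µL of 1:1 methanol and water, both with 0.0125% ammonium hydroxide. I must not use concentrated ammonium buffer, or the sodium will come back off. All three fractions get combined, dried and taken up in 100 µL of 90% acetonitrile.

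Against matched, precipitated-only serum, I will tabulate absolute adduct areas and protonated areas separately. A ratio could fall while both rise.

To see which effect wins, I will infuse labelled analytes after the column while injecting each extract and a solvent blank. For every ion I will plot 100 × (extract signal / blank signal) − 100 over time, then compare extracts where each analyte elutes. Anything below zero is suppressed.

Adducts can saturate, so I also need eight spiked levels, with at least five within ±15% of nominal. Finally, I will run an extraction blank for plasticizers and warn the group that choline, thiamine and some arginine may stay on the cartridge.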